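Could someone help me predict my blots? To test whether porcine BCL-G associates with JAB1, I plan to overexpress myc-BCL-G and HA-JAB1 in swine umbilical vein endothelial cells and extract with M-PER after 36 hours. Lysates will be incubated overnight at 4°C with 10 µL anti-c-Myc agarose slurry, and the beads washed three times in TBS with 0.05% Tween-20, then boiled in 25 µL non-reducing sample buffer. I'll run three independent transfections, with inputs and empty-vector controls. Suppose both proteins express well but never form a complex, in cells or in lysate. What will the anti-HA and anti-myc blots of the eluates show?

The beads will capture myc-BCL-G through its tag regardless of any partner. Without a complex, HA-JAB1 can reach the eluate only through carryover or nonspecific binding to the agarose, antibody or tag.

Such binding is possible with an overexpressed protein and an overnight incubation, but it must survive washing in an amount comparable to a real co-precipitate to mislead. Ten microlitres of slurry offers little surface, and three detergent washes should dilute free protein by several thousandfold or more, as a rough estimate. Nothing given suggests that JAB1 has an affinity for the short myc tag or is unusually sticky. A trace might appear on long exposure, but bead or antibody binding would also appear with HA-JAB1 plus empty myc vector, which is the relevant control.

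Antibody released by boiling could also be mistaken for a band if the secondary recognises it. Both tagged proteins should run at roughly 35–45 kDa, between the positions of reduced light and heavy chains. Non-reducing buffer, however, keeps most released IgG assembled at around 150 kDa, well away from them. Any antibody-derived bands would also occur in the empty-vector eluates.

The anti-myc blot should therefore show a strong myc-BCL-G band in eluates from every sample expressing it, and none at that position in the empty-vector control. The anti-HA blot should show no HA-JAB1 band in the eluates, or at most a faint trace similar to the control, despite a clear band near 40 kDa in the inputs. Either blot may show high-molecular-weight IgG across the eluate lanes, depending on the detection antibodies. This would be a clean negative co-immunoprecipitation.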